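A hasty reader, seeing a Borrelia mutant colonise normal mice poorly but match its parent in immunodeficient mice, would decide that the gene matters only against adaptive immunity. Yet a smaller inoculum can expose a large defect in those same hosts. At the usual dose, both strains probably approach a ceiling. An easy test can hide a real weakness.

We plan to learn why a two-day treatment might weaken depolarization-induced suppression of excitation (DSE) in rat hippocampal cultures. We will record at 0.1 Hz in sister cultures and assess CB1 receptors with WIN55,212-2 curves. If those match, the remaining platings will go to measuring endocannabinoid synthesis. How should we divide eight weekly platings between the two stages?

The schedule hangs on one powerful stimulus, and a response with capacity to spare can survive considerable damage.

| Infection | Synapse |
|---|---|
| Generous inoculum | High-efficacy WIN |
| Equal burdens | Equal inhibition |
| Colonisation defect missed | CB1 defect missed |
| Immunity gets all the blame | Synthesis gets all the blame |

Most of your platings could therefore go to the wrong question. The remedies differ, however, because lowering the dose may reveal nothing here. WIN's whole curve, EC50 included, can stay normal despite a CB1 loss that nearly abolishes DSE. Spare receptors are probably involved, and laboratories' results are mixed, so check your own cultures.

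Give the first platings, perhaps four, to comparing WIN with the endogenous agonist 2-AG (0.1–10 µM) and the partial agonist THC (0.01–1 µM). Compare EC50s and maxima. Weaker 2-AG and THC responses would direct the remaining work toward CB1 signaling. Book the synthesis experiments only if DSE falls while all three responses hold.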